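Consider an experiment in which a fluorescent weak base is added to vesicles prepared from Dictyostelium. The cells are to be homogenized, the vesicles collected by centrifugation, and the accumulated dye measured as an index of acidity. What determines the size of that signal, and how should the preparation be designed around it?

The usual approach is to homogenize in salts that imitate cytosol, but this can erode the gradient being measured. For a base that is mostly protonated on both sides and crosses only when neutral:

inside/outside concentration ≈ 10^(outside pH − inside pH).

A rise of 0.3 units inside therefore halves trapping. Isolation above about 25 mM monovalent ions makes these vesicles clump and lose acidity, possibly through exchange of protons for cations. Added ATP has not been shown to reverse that loss.

It follows that isolation should be fast, cold and low in salt. Spin differentially at 4 °C in 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol, a recipe backed by practice rather than direct comparison.

Findings vary among laboratories, so prepare three FITC-dextran-loaded batches in both this and your usual medium. Compare clumping, then wash and measure pH in low salt against 2 µM nigericin controls. Keep the usual medium only if its vesicles are just as dispersed and acidic.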